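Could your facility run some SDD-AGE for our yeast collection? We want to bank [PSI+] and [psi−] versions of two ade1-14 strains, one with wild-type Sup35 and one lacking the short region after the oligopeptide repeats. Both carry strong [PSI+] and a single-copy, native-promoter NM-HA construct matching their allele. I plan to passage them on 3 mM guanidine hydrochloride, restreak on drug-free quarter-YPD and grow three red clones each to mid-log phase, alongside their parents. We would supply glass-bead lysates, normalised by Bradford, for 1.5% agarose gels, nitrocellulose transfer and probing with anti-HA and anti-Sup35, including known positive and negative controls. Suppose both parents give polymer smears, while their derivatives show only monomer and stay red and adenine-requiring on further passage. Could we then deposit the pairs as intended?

A missing smear could mean either that the prion has gone or that its polymers were lost before detection. Large aggregates can sediment during lysate clearing, dissolve under harsh sample treatment or transfer poorly. The deletion might also alter their stability in SDS. However, each parent is processed alongside its derivatives and gives a smear, showing that polymers of both alleles survive the procedure. Visible monomer in the derivatives argues against empty lanes or wholesale degradation.

The tagged construct could give an incomplete picture if it failed to join aggregates of the full-length protein, or if its expression were lost. Matching it to each allele minimises the first risk, and anti-Sup35 provides a view that does not depend on the tag. Single-copy expression from the native promoter also makes fresh prion induction unlikely. The parental smears show that the deletion has not removed the means of detecting aggregated protein.

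Guanidine inhibits Hsp104, so existing seeds stop multiplying and are diluted through cell division. A few could persist and rebuild the prion once the drug is withdrawn. Restreaking without drug, growing to mid-log phase and passaging further give them ample opportunity to do so, yet the clones remain red and adenine-requiring. A very weak variant might escape the colour test, but should generally leave detectable polymer. Conversely, a new adenine pathway mutation could mimic the cured phenotype, but would not explain the disappearance of polymers in three clones of each strain.

The treatment can also affect other heritable elements. It can induce respiratory-deficient cells, although these usually develop little red pigment, making the chosen clones unlikely candidates. It will probably remove [PIN+] if present, but that does not undermine the [psi−] designation, and the deposit makes no claim about other prions.

Given the supposed results, the pairs can be deposited as intended. Phenotype and biochemistry agree, with a matched positive parent for each allele, so the risk of hidden [PSI+] is low and confidence is high.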